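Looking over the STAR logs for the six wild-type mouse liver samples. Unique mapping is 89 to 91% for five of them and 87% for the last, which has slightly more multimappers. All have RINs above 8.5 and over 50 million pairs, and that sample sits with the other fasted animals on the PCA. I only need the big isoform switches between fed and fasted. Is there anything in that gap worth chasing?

No, that gap isn't worth chasing, and I would keep all six samples. Unique mapping of 87% is good for mouse liver, and a difference of two to four points is ordinary variation between libraries. The extra multimappers probably reflect slightly more ribosomal RNA or reads from highly expressed gene families such as the major urinary proteins. With good RINs, ample depth and the expected PCA position, nothing suggests a problem that could create or hide a large switch.

Go ahead with the fed versus fasted comparison. I would quantify with Salmon, using a decoy-aware GENCODE index and GC bias correction, then test transcript usage in IsoformSwitchAnalyzeR. Filter out weakly expressed genes and start with FDR below 0.05 and an isoform fraction change of at least 0.2, since you only want the big effects. If you care more about individual exons, rMATS can use your existing STAR alignments, though it will largely miss alternative first exons, which are worth capturing in a fasting response.

Plot the top hits per animal and view their junctions in IGV, as you would for any shortlist. Give switches in the Mup and Cyp families a closer look, because similar paralogues make read assignment uncertain in every sample.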